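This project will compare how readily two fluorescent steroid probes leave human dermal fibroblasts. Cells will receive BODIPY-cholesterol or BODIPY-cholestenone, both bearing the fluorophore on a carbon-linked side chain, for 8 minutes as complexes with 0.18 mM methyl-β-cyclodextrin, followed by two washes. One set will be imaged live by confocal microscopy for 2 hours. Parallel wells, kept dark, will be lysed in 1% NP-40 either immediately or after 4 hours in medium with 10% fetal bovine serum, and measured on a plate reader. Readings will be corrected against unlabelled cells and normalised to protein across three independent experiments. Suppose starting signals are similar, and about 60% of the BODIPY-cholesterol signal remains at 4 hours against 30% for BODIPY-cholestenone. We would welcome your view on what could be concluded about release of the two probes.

The lysate signal measures how much fluorophore remains with the cells, so the question is whether anything besides release could remove it. Photobleaching could affect the confocal series, but the plate-reader wells are kept dark. Differences in self-quenching or membrane environment should largely disappear in 1% NP-40, and each probe is compared with its own starting value. Protein normalisation accounts for modest cell loss.

Metabolism is another possibility. However, the carbon-linked label is not readily cleaved, and changes to the steroid nucleus should leave BODIPY fluorescent. Destruction of a large share of the fluorophore within four hours is unlikely. Esterification could help retain the cholesterol probe, and some cholestenone probe could leave as metabolites, but these would affect the mechanism rather than the measured difference in label retention.

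The results would support the conclusion that BODIPY-cholestenone leaves these fibroblasts more readily than BODIPY-cholesterol in medium containing 10% serum, with about 70% versus 40% released in four hours. This fits weaker membrane anchoring when the 3-hydroxyl is replaced by a ketone. The figures describe net release of the labelled analogues, and do not establish rate constants or the rates for unlabelled steroids.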